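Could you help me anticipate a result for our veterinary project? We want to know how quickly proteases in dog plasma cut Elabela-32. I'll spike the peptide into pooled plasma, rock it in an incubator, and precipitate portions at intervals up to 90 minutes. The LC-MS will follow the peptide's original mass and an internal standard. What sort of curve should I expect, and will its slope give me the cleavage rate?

Your curve could fall through cutting, oxidation or both. With rat neprilysin, Elabela-32 can become almost half oxidized in two hours without detectable cleavage, and the original mass window misses those molecules. Plasma may behave differently, so first examine starting and final full scans for fragments and gains of 16 Da per oxygen.

If oxidation is appreciable, total the oxidized and unmodified full-length areas in each portion, assuming similar molar responses. Normalize to your standard and to time zero, and derive a cleavage rate from that curve if it falls as fragments appear.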